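A faint signal from a gene introduced into primary blood vessel cells looks like a call for more DNA. Yet extra DNA helps inconsistently, probably because the cells detect it as foreign and mount a defence that suppresses the gene. Temporarily blocking that defence raises expression.

Plant biologists meet something similar when they use bacteria to carry reporter genes into cotton seedlings. The strains that give the most signal also provoke the most wound-responsive gene activity, which can pass for normal regulation. In both cases, preparing the cells changes what is measured.

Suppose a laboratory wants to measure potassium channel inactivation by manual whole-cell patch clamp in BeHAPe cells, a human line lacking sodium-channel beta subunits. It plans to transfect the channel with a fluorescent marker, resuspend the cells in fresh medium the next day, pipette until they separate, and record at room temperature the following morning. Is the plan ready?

Here too, living cells are disturbed on their way to a test of normal function, and any reaction may be blamed on the thing being studied. The disturbances are the medium change and the pipetting. In this line, both promote blebs, blisters of membrane that can stop a recording pipette from sealing. The laboratory could lose its recordings and conclude that the channel sickens the cells.

The weakness probably comes from an unintended mutation, and the known remedy is gentler preparation, with no blocking drug. More than a week ahead, grow cells to confluence, leave them another week, and filter their medium. The day before recording, lift the transfected cells with Versene, an enzyme-free solution, and resuspend them in that conditioned medium. Pass them through a 10 µm mesh, pipette minimally, and plate sparsely in the same medium. Expect only partial relief, and use each dish within about 30 minutes of adding bath solution.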